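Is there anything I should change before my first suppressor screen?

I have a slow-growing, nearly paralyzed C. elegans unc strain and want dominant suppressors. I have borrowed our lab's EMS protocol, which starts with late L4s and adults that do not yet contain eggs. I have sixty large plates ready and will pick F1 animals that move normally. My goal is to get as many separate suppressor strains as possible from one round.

Use L2 parents. Anything from L1 to L3 is acceptable, but avoid adults, even eggless ones. EMS adducts can take several divisions to turn into mutations. Treat late and this may happen in the F1 embryo, giving you a lovely mover, presumably mosaic, whose offspring are all paralyzed.

Bleach, hatch overnight without food, and then feed. Since your strain is slow, time the first molt on a test plate by watching for pumping to pause, and treat after it resumes. A pale vulval crescent means you have waited until L4.

Use all sixty plates and check them repeatedly. Jackpots are smaller than you might fear, usually just a few siblings. Single several movers per positive plate to cover sterility, but keep one line. Expect about three-quarters movers in the F2, or occasionally all movers from a homozygote.

The data behind this are modest, and L4 seems much less harmful than adulthood. Track the number of candidates with moving F2 divided by the number that were fertile, and go younger if it is low.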